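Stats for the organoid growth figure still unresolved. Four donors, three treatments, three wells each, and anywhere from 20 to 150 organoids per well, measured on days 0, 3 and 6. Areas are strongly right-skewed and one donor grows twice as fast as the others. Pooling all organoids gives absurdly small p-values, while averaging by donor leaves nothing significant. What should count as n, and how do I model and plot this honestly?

Your biological n is four donors. Wells are replicates within each donor, and organoids are subsamples. Pooling treats correlated organoids as independent, hence the tiny p-values. Averaging by donor is valid, but an unpaired analysis of raw areas lets the fast donor swamp the treatment effect, so compare treatments within donors on a log scale.

Take the log of each area and average per well per day. Subtract each well's day 0 value from its day 6 value to get log fold growth, then average the three wells. Fit those 12 values with growth ~ treatment + donor, followed by Dunnett's comparisons against control. Report the back-transformed growth ratios with 95% confidence intervals. This would be my primary analysis. Keep the fast donor, since the donor term absorbs its overall growth rate.

To use all three days, fit the well means in lmerTest with mean_log_area ~ treatment * day + (1|donor) + (1|donor:treatment) + (1|donor:day) + (1|donor:treatment:day) + (1|well). Make day a factor, give wells unique IDs and use Kenward-Roger degrees of freedom. The treatment by day interaction tests growth differences, and the three-way donor term stops wells from standing in for donors. If the fit is singular, which is common with four donors, rely on the simpler analysis.

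Plot geometric mean area against day on a log axis, with one panel per donor and wells as faint points. Beside it, show day 6 fold growth by treatment with each donor's points connected, plus the ratios and intervals. The legend should state "n = 4 donors, three wells per treatment, 20 to 150 organoids per well." Check counts over time too, because losing small organoids can masquerade as growth.

If the intervals still include 1, report the effect as uncertain and show how many donors moved the same way. Avoid a paired Wilcoxon test, which cannot go below a two-sided p of 0.125 here. More donors will help far more than more organoids.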